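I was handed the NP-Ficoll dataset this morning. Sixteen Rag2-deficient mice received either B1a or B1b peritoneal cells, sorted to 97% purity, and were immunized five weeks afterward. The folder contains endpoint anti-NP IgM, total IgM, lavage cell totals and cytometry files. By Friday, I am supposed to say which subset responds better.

A quick bar chart by group could credit B1a cells with antibody that CD5-negative cells made. Purity does not reassure me, since a 3% contaminant with a tenfold growth advantage becomes about a quarter of the population. B1a cells might also lose CD5, whereas B1b grafts tend to keep their phenotype.

So I need two counts for every mouse. I will identify B1 cells without CD5, split them using the CD5 controls, and multiply each subset's share of live cells by the live lavage total. I will view those counts by group first and check reconstitution with total IgM.

If the grafts stayed true, the bar chart will do. Otherwise, I need anti-NP IgM plotted against each count, with Spearman correlations and a look inside each group. Titers rising with B1b numbers in both would implicate CD5-negative cells, unless total B1 number does just as well.

I should not presume that outcome, because support is limited and other labs' findings vary. I must check it here, and remember that staining cannot tell me ancestry.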